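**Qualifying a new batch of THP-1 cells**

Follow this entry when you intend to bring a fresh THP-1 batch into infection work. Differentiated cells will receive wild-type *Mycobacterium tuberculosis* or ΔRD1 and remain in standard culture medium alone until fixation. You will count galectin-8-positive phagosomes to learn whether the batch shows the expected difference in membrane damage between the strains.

Galectin-8 is the right marker for this job. It gives false reassurance when infected human macrophages receive 50 μM BAPTA-AM, which blocks its recruitment to phagosomes that are nonetheless damaged. Those experiments rely on a galectin-3 co-stain. These cells see only standard medium, so the local Ca²⁺ signal that galectin-8 needs is undisturbed.

1. **Infect parallel wells with each strain at MOI 2.** Equal inocula keep the comparison fair.
2. **Allow 2 hours of uptake, wash, and fix at 2.5 hours post-infection.** Labelling changes over time, so both strains need the same schedule.
3. **Immunostain galectin-8.** Under these conditions, it detects more damaged phagosomes than galectin-3 and tends to appear sooner.
4. **Use identical imaging settings and thresholds.** Otherwise, processing could create a difference between strains.
5. **Express positives as a fraction of bacterial compartments.** This allows for unequal uptake.
6. **Read a lower fraction with ΔRD1 as less damage.** Nothing added is suppressing the marker, so accept the batch if wild-type infection consistently scores well above ΔRD1.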